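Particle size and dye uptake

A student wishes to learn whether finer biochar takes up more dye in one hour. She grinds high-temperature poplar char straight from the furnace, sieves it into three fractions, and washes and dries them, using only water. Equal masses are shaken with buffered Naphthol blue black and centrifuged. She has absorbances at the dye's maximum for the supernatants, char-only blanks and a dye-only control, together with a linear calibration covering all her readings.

The ordinary depletion calculation is appropriate here. It assumes that dye left in solution has the same spectrum as dye in the standards. That assumption can fail after biochar has been oxidized with nitric acid or a harsh nitric/sulfuric mixture. Such material may shed soluble fragments that apparently bind the dye and shift its band about 35 nm to longer wavelengths, an effect that blank subtraction cannot undo.

This student's char, however, was made at high temperature and has only been ground, sieved and washed. It never underwent the oxidation that produces those fragments, so she can work with the readings she has.

She subtracts each fraction's blank from its test absorbance and uses the calibration to obtain the residual concentration, Cf. The dye-only control gives C0, which allows for any loss to the tube walls. Then

percent adsorption = 100 × (C0 − Cf)/C0.

The three fractions can be compared directly, with differences judged against replicate scatter. She should state the dose, starting concentration, pH and contact time, since uptake after one hour need not represent equilibrium.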